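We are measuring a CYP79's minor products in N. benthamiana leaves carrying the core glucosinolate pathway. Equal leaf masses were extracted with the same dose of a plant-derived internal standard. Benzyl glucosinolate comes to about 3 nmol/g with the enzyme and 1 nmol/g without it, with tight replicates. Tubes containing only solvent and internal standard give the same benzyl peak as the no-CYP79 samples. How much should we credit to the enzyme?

Subtract the no-CYP79 mean and report about 2 nmol/g, with the uncertainty of the difference. Subtraction becomes misleading when the leaf itself makes the background, because an active CYP79 can suppress that production. Your leaf-free tubes account for the whole control peak, so it enters during sample processing, probably with the standard. An enzyme expressed in the leaf cannot suppress something added after harvest, which makes this a fixed blank. Test the difference as usual, and take a significant excess as support for phenylalanine use with this pathway.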